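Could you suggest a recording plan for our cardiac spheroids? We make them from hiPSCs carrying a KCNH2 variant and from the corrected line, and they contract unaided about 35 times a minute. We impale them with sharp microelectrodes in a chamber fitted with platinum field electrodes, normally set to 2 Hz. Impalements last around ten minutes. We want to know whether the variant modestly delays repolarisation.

Spend the first two minutes of each stable impalement with the stimulator off and no injected current. Field pulses fix the rate, but can also conceal an APD difference, probably by triggering beats before the lines drift apart in late diastole. Make unstimulated APD90 a planned endpoint alongside paced APD90, and correct for two tests.

Then stimulate at 1 Hz until APD settles, and at 0.8 Hz if no intrinsic beats intrude. At 2 Hz, the spheroids with the longest action potentials may fail to follow, leaving deceptively similar groups. Tabulate capture by line and rate.

From ten or more consecutive steady beats per condition, extract APD20, APD90, cycle length, maximum upstroke velocity and take-off voltage, read just before the upstroke or stimulus artefact. A slower upstroke and longer APD20, with a depolarised take-off that normalises under pacing, suggest a diastolic origin. Should the longer-APD line also beat more slowly, compare spheroids with similar cycle lengths.

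How much pacing conceals is not established, so compare both modes within your own impalements.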